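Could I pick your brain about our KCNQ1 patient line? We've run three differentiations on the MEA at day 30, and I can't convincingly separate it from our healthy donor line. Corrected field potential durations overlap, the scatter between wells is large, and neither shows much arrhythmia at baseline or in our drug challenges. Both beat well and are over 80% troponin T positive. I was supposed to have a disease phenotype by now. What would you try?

My best bet is that IKs contributes too little at day 30 for its loss to show above your scatter. I'd try these in order:

- Pace both lines at the same rate, at 37°C and a fixed time after feeding, because rate correction is unreliable in these cells.
- Apply an IKs blocker, such as 1 µM HMR 1556, with 100 nM isoprenaline. Greater prolongation in the donor supports IKs loss in the patient line.
- If neither responds, repeat with 10 to 30 nM E-4031 to reduce repolarization reserve, then try maturing to day 60.
- Start an isogenic correction now, since donor background can mask the difference, and confirm your stock's genotype.

If they still overlap, patch clamp IKs directly or express the variant with KCNE1 in HEK cells. It may simply be mild.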